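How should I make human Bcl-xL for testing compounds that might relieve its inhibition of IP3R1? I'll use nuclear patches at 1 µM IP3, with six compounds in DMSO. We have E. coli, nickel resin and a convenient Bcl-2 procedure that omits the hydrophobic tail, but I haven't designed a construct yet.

Before borrowing that procedure, ask what the omitted piece does. Anything that holds partners together can be essential without being their binding site. In some enzymes that assemble carbon chains, separating a normally linked carrier abolishes product, possibly because the pieces rarely meet productively.

Bcl-xL's tail links it to the channel's membrane and may help similarly. Remove it and you'll have no inhibition to relieve, so every compound will look useless.

Purified Bcl-2 can spare its anchor here, but Bcl-xL cannot. Clone residues 1–233 with an N-terminal His6 tag. Get an intact mass, as E. coli can clip the tail unnoticed. A clean melting curve isn't enough, so check that roughly 20 nM halves Bax-triggered dye leakage from liposomes. Then establish channel inhibition at 0.1–1 µM before adding compounds.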